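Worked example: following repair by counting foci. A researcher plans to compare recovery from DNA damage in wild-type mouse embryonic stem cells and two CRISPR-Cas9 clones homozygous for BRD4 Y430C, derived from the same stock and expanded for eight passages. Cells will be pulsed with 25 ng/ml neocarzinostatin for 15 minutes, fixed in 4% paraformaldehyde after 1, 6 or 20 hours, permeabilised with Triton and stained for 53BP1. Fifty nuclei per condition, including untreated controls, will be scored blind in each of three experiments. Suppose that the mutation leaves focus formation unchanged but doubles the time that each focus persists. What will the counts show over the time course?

Neocarzinostatin produces a burst of double-strand breaks and loses activity quickly, so a short pulse starts repair at nearly the same time in every cell. 53BP1 gathers around the breaks within minutes and disperses as they are resolved. The count at fixation therefore reflects how many foci formed and how many have since disappeared. Early counts mainly report formation, while later ones report persistence.

Could something other than the mutation separate the lines? Cultured mouse embryonic stem cells can gain chromosome 11, and cloning can fix such a change. However, one extra copy adds only about 2% to the DNA available for breakage. To mimic doubled persistence, it would have to slow repair substantially and be present in both clones while largely absent from their parent stock. With a common origin and only eight passages, that is an unlikely combination, and it does not alter the prediction.

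For a rough illustration, suppose that there are 20 induced foci per nucleus at 1 hour, and that they disappear exponentially with a half-life of 3 hours in wild type and 6 hours in the mutants. At 6 hours, about 6 would remain in wild type and 11 in the mutants. At 20 hours, ignoring dilution by cell division, wild type would have almost none and the mutants about 2. These sit on top of the untreated background, which may itself be up to twice as high in the mutants if spontaneous foci also last longer.

The counts will thus rise to a similar peak at 1 hour, with the mutants perhaps slightly higher, and then fall more slowly in both mutant clones. The clearest gap should be at 6 hours, with a smaller excess remaining at 20 hours, when wild-type cells are at or near baseline.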